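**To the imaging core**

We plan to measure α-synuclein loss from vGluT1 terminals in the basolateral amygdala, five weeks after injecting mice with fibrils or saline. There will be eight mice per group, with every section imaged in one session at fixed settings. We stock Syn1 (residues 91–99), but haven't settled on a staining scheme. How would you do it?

**Reply**

Drift between imaging days won't trouble you, given the single session.

I'm more concerned that your target aggregates in only one group. Packing can bury the feature that an assay recognises, so material goes uncounted. Lipid-anchored proteins, for instance, normally enter a detergent layer, but when aggregated they partly stay behind and look unanchored, probably because the lipid is buried.

Syn1 binds at the edge of the fibril core, so your seeded terminals could look empty while retaining protein.

Since a hidden epitope may pass for depletion, confirm with a C-terminal antibody such as Syn9027 (130–140). Stain adjacent series from every mouse, each with vGluT1 and one antibody, and segment on vGluT1 alone. Report both intensity losses first, as positive fractions can differ much more. A decline with both supports depletion, while extra loss with Syn1 alone may be masking.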